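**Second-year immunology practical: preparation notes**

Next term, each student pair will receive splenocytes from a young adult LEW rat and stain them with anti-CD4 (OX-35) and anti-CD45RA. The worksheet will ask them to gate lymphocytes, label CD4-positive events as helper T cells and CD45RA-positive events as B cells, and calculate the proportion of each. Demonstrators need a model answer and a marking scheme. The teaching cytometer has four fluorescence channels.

Add a TCR antibody, and make the model answer define helper T cells as positive for both TCR and CD4. Most marginal zone B cells in these rats also display CD4, nearly half at T-cell brightness, so the draft worksheet would overcount T cells.

1. **Rehearse with CD4, CD45RA, HIS57 and TCR on unseparated cells.** Include an isotype control. The CD45RA-positive, HIS57-positive gate identifies marginal zone cells and supplies a reference plot for demonstrators.

2. **Have students exclude doublets first.** This separates true double staining from two cells passing the laser together.

3. **Have them gate TCR-positive cells before reading CD4.** Brightness alone cannot separate the two CD4-bearing populations.

4. **Count B cells by CD45RA without requiring them to be CD4-negative.** Excluding CD4 would drop about half or more of the marginal zone subset.

5. **Do not mark CD4-positive B cells as a staining error.** The CD4 really is on those cells. Award credit for assigning single CD45RA-positive, TCR-negative cells to the B-cell total whatever their CD4 signal.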